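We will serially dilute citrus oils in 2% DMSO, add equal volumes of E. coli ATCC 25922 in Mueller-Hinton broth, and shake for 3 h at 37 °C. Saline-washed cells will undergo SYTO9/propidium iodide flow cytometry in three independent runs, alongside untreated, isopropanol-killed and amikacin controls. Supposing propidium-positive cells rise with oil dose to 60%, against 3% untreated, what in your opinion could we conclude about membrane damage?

SYTO9/propidium staining was developed on suspensions of readily cultured bacteria, E. coli among them. It relies on separate cells whose intact membranes exclude propidium, and on little else in the sample binding the dyes. Saline-washed ATCC 25922 fits that well, so the question is whether your additions upset it.

DMSO could in principle permeabilise cells or alter staining, and an untreated control would not reveal that. However, mixing equal volumes brings it to at most 1%, which E. coli tolerates well, and washing removes most of it before staining. Substantial membrane damage generally takes many times that concentration. Because you dilute the oils in 2% DMSO, the solvent also stays essentially constant across the series and cannot by itself produce a rise with dose. A 1% DMSO tube would document this, but I would expect it to sit near your 3% baseline.

Oil droplets are the other departure from a simple bacterial suspension, since they can scatter light and pick up some dye. To explain your result, they would have to survive washing, make up much of the bacterial gate and fluoresce like killed cells. That is unlikely, because droplets tend to float during centrifugation and propidium needs nucleic acid to become bright. Your isopropanol control shows where truly permeable cells should fall.

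You could conclude that the oils cause dose-dependent loss of membrane integrity under these conditions, with about 60% of recovered cells permeable to propidium at the most effective dose, against 3% untreated. Since propidium must reach the cytoplasm, this includes damage to the inner membrane, as expected for lipophilic citrus terpenes. The figure describes permeability at three hours, so a percentage killed would need plate counts, and showing that the membrane is the first target would need earlier time points.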